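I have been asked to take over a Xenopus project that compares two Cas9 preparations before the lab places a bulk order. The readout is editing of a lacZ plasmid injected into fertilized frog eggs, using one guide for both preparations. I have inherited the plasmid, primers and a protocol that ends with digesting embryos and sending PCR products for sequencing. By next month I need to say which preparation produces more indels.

Where will my template actually come from? Those eggs hold an enormous amount of cytoplasm, and plasmid stranded there probably never gains indels. Digesting everything could make both preparations look useless. I need nuclei.

The recipe I know is for day-old zebrafish, with thin support even there and none in frogs, so I must pilot it. I'll inject DNA and Cas9–guide complex separately, giving both preparations twice our usual genomic dose.

My starting point is twenty washed embryos, coats removed, mashed on ice in 20 µL of 125 mM NaCl, 100 mM glycine, 5 mM MgCl₂ and 20 mM HEPES at pH 7.6. Frog embryos may need more volume. I'll spin at 10,000 × g, take up the pellet in 200 µL, and send it through 200 µL of 1 M sucrose in PBS at 5,000 × g, twice. Spins are 8 minutes at 4°C. Only that pellet gets digested for the comparison.

Before trusting it, I'll clone a frog site we already edit well and look for indels in both plasmid and genome from the same nuclei.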